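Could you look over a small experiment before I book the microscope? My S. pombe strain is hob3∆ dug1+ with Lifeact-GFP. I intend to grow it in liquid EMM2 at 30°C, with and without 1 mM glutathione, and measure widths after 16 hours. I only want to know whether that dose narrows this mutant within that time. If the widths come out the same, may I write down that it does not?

Yes, you may, and your present strain will do.

A negative result in tagged cells is misleading when hob3∆ also lacks dug1, which encodes a glutathione-degrading enzyme. In that background, glutathione narrows untagged cells to roughly wild-type width while Lifeact-GFP cells look unchanged, so one has to measure untagged cells. Your strain keeps dug1. With the enzyme present, untagged hob3∆ cells do not narrow under your conditions either, so removing the reporter would give you the same answer. Adding a deletion strain would address a broader question than yours.

Split each starter culture between plain EMM2 and EMM2 containing 1 mM glutathione, and grow both for 16 hours at 30°C. Stain with calcofluor and measure width at the septum, using the same settings throughout. Do three biological replicates, and subtract treated from untreated mean width in each. Expect a difference near zero.

With that result, report that 1 mM glutathione does not narrow hob3∆ cells with intact dug1 within 16 hours, give the full genotype, and consider the question answered.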